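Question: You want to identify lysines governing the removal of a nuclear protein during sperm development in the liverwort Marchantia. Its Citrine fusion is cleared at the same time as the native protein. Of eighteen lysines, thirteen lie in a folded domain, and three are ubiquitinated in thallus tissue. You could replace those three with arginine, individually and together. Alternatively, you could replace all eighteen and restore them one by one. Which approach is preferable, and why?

Model answer: The fusion's normal clearance makes it a reasonable starting reporter, although in either approach the tag's own lysines might accept ubiquitin in place of those removed.

What separates the designs is how much else is altered around the residue under test. A heavily modified background may acquire behaviour of its own, which can conceal the effect of any one change. Everything built from that background carries the same risk.

The add-back design needs the eighteen-site mutant to persist. Yet thirteen substitutions in one fold might cause it to be lost anyway, perhaps through instability. The starting mutant and all its add-backs would then disappear, suggesting falsely that none of these lysines matters. For the liverwort this is a suspicion, because the evidence comes from one domain of a plant linker histone, and the mechanism there is unproven.

The first approach is preferable. In the histone, a block can be cleared on time even when one of its substitutions is enough to stabilize the protein, so failure of a large mutant excludes neither its sites nor its domain. Build the three singles and the triple on the wild-type sequence, accepting thallus ubiquitination as a guide. Use inducible expression, and compare abundance with wild type before removal begins, giving little weight to the loss of a faint variant. Score stage-matched cells in independent lines. If none persists, continue with other singles and small combinations, including sites in the folded domain.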